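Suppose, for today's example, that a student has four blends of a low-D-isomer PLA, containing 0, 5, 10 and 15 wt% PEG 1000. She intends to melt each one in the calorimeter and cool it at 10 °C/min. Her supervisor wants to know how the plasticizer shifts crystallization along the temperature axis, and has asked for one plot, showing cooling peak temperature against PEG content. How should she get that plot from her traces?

Blends like these ought to make you pause, so let us recall why. With about 15 wt% PEG 1000, this kind of PLA cooled at this rate crystallizes as α. Yet it peaks below 100 °C and gives an exotherm just before melting, the two signs we normally associate with α′. Anyone who trusts those signs divides the heat by too small an enthalpy and gets a cooling crystallinity about 1.3 times the proper value. For that calculation, you would treat cooling and reheating separately and take an X-ray pattern of the cooled specimen.

Now look at what our student has been asked to plot. It is a temperature. She divides by no enthalpy and names no crystal form, so the error has no way into her result. A peak sits where it sits, whichever crystals produced it.

She can therefore work in the ordinary way. First, she checks the temperature calibration with a standard such as indium, and keeps the same calibration for the whole series.

Second, she dries the blends and weighs similar amounts into identical pans, because moisture degrades molten PLA and differences in mass change the thermal lag.

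Third, she gives every specimen the same short hold well above its melting range, under nitrogen, so that leftover crystals cannot seed one sample more than another.

Fourth, she cools at 10 °C/min, draws a baseline under the exotherm and reads the temperature at which the signal lies farthest from it. Neat PLA crystallizes only a little at this rate, so if a peak is too faint to locate, she says so.

Finally, she repeats the runs on fresh specimens to see whether the shifts exceed the scatter. She then plots the mean peak temperatures against PEG content, straight from the DSC traces, and books no diffractometer time.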